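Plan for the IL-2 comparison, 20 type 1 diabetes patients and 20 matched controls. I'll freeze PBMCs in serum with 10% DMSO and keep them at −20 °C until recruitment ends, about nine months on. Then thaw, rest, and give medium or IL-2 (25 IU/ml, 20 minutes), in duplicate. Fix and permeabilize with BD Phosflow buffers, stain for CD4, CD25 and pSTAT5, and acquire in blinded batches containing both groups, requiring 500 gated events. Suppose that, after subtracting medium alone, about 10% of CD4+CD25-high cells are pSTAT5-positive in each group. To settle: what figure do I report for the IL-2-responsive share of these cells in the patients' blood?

Let's start with what we would expect in fresh blood. CD4+CD25-high cells are largely regulatory T cells carrying the high-affinity IL-2 receptor. At 25 IU/ml for 20 minutes, most should phosphorylate STAT5, roughly 70% or more. Diabetes-associated differences are comparatively modest, so 10% in healthy controls tells us something has failed.

Could freezing itself explain it? Properly cryopreserved, rested PBMCs can lose some CD25 and responsiveness, but they generally retain a strong IL-2 response. We would need a roughly sevenfold loss, which ordinary freezing is unlikely to cause.

Now we look at the storage temperature. At −20 °C, serum with DMSO retains a concentrated liquid fraction, ice recrystallises, and chemical damage continues. Over months, we should expect most cells to die or become nonfunctional, and resting cannot rescue them. With no viability dye, damaged cells can still enter our gate and count as pSTAT5-negative. We may struggle to collect 500 events, and reaching that number does not establish that they were alive. Blinding and medium subtraction cannot restore the response, while equal damage can make the groups look alike.

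So we have no figure to report for the patients' blood. The 10% most likely reflects storage damage, and it does not show that patients and controls respond equally. We should assay fresh samples, or freeze at about 1 °C per minute to −80 °C and transfer to liquid nitrogen within days. We should also add a compatible fixable viability dye and compare fresh with frozen aliquots before recruiting. Anyone whose cells have already spent months at −20 °C needs a new draw.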